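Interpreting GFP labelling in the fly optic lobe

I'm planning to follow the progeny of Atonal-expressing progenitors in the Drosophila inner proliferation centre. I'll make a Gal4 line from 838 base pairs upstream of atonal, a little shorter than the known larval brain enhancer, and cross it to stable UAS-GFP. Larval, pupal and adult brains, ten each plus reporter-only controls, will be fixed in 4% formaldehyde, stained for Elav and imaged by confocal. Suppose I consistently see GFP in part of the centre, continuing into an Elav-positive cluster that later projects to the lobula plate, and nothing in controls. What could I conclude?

I'll begin with the fragment, since trimming an enhancer or inserting it somewhere new can change its pattern. To trace the wrong population, it would have to lose its normal activity and gain activity in neighbouring cells of the same centre. A slightly shortened enhancer that labels the expected region makes that unlikely, although it may mark only a subset. An Atonal co-stain would confirm the overlap.

Next I consider Gal4 and GFP, which both linger after transcription stops. That is useful here, because daughters inherit the label, but it means green neurons need not still express Atonal. The label is also not permanent, so strong adult fluorescence probably reflects continuing driver activity. Could unrelated neurons be switching it on? They could, but they would have to do so directly beside the labelled progenitors and mimic a continuous stream, which is less likely than inheritance.

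The remaining steps look harmless. Formaldehyde can dim GFP and add background, and detergent and mounting can slightly distort tissue, but none would create a reproducible tract. Elav staining identifies neurons, and the blank reporter-only brains exclude appreciable UAS leakage and autofluorescence.

I would conclude that the fragment marks a subset of inner proliferation centre progenitors, very probably the Atonal-expressing ones, whose progeny likely become neurons projecting to the lobula plate, consistent with T4/T5 cells. Lineage labelling restricted to larval stages would make descent definitive. The pattern would not show that Atonal is required, or that every descendant is labelled.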